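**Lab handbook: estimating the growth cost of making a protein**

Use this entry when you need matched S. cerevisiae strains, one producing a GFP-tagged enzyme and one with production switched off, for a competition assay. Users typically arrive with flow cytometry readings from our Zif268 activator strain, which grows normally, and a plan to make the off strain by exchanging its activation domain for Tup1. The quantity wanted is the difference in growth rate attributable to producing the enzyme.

1. Make the off strain with TetR–Tup1, which permits normal colony growth. Zif268–Tup1 can block colony formation even from a moderately expressed centromeric construct, probably by silencing essential genes at chance sites. A healthy activator does not exclude this.
2. Give both strains the same target promoter with four tet operators, so that their baselines match.
3. Before competing them, compare repressor and empty-vector growth in cells lacking the enzyme gene. Existing growth evidence is only qualitative, and any harm from the repressor would hide the cost you want to measure.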